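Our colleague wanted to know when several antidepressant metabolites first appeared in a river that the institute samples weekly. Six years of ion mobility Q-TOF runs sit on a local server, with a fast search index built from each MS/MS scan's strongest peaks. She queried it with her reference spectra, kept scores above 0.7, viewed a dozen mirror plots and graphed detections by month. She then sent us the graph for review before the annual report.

Most people would do as she did, filtering on the score and inspecting a handful of matches. However, her local index has the same weakness as a fast public repository search. A scan can agree on its strongest peaks while the discarded ones point to another compound. Many detections could be spurious, and a single early one would shift a date of first appearance.

We recommended treating the whole list as candidates. She should extract every hit from the original files by scan number and pair its unfiltered peaks one-to-one with the reference within 0.02 Da. With intensities a and b on a consistent scale, the new score is Σ(aᵢbᵢ)/√(Σa² × Σb²). The upper sum uses the pairs, while the lower sums use everything in each spectrum. Hits exceeding 0.7 with at least three paired ions can then be joined to sampling dates.

The loss for this index is unknown, so she should measure it per metabolite and compare both graphs. Noisy scans of real compounds may also fail, so an empty month does not demonstrate absence.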